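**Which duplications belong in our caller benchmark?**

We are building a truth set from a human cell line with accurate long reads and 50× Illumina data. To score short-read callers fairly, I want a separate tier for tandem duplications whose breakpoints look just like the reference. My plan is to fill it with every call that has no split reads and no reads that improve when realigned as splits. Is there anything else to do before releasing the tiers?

**Best answer:** That rule could mislabel about three quarters of the tier, because unsupported duplications usually have distinguishable but poorly sequenced junctions. Build an accurate long-read consensus of each variant allele, then measure two things. First, find the share of breakpoint-crossing, read-length windows scoring higher against a reference edited to contain only that variant than against the unedited one. Second, map your Illumina reads to the consensus and count perfect junction crossings. Reserve your tier for shares below 0.3. Shares of 0.5 upward with under five crossings suggest a sequencing problem and deserve their own label.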